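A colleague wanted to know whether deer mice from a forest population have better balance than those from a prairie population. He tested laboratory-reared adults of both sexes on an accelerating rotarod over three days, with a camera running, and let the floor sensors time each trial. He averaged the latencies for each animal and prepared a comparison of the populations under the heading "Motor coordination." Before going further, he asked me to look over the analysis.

The heading claims more than these latencies can show. An animal may stay up by walking or by gripping the rod and being carried around, and climbers could plausibly differ in either. Cutting trials at the first ride around would be no cure, since it would throw away any real difference in clinging. I recommended scoring both phases from the footage.

1. Mark the moment each animal first completes a full revolution while hanging on.
2. Keep timing until it falls or reaches the limit, and count all passive revolutions. Flag trials with no revolution and those that reach the limit.
3. Take walking time as time to the first revolution, or the whole trial if there was none. Subtract it from total time to get remaining time, which includes any resumed walking.
4. Analyze the three times and the counts by population and sex, with trials as repeated measures. If remaining time is often zero, obtain confidence intervals by bootstrapping whole animals.
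5. Set the mean walking and remaining differences side by side. They add up to the total difference and show where the populations part.

That last comparison decides the heading. Shorter walking time would be consistent with poorer coordination. Similar walking followed by fewer revolutions and earlier falls would suggest less ability or motivation to hold on. Walking counts as unaffected only if its interval excludes a meaningful deficit.

He should also compare body weights, since heavier animals may cling less well, and measure grip or wire hanging before invoking strength. Learning should be judged separately, from improvement across trials. If many trials reach the limit, he needs to add a faster ramp.

I cannot say how much clinging matters in these populations, but the footage will tell him. If revolutions almost never occur, his endpoint stands. If the footage is unusable, he should report rotarod performance and state that coordination, grip and motivation cannot be separated.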